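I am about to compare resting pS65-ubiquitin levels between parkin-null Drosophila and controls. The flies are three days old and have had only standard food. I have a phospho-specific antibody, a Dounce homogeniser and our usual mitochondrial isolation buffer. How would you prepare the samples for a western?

Lyse the flies whole in detergent, and skip mitochondrial isolation. The mutant's pS65-ubiquitin is concentrated on distended, damaged organelles that probably separate differently from healthy ones, so a standard pellet can miss most of the increase.

Bead-beat 5–20 flies in 180 µL of chilled RIPA containing protease and phosphatase inhibitors, then rest them on ice for 10 minutes. Clear twice at 21,000 × g, for 5 and then 10 minutes. Load 30 µg of supernatant protein and normalise to a total-protein stain. Above all, dissolve the membranes before throwing any pellet away.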